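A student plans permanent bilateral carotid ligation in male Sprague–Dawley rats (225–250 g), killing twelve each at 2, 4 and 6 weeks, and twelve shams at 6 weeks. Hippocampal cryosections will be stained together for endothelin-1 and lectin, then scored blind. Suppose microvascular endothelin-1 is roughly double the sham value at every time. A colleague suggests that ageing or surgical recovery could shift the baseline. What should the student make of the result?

The useful comparison is between how far the baseline could drift and how far it would need to drift. Male Sprague–Dawley rats of this weight are roughly seven to eight weeks old, so they will be about nine to ten weeks at the first kill and thirteen to fourteen at the last. They gain plenty of weight over that interval, but the hippocampal microvasculature is largely mature, and vascular ageing takes many months.

The six-week comparison is already matched for age and surgery. To explain away the earlier results, normal endothelin-1 would have to be twice as high at two and four weeks, then halve in the final fortnight, just as a ligation effect of the same size appeared. That is an implausible coincidence. Drift of perhaps 10 to 20 percent, as a rough allowance, would change the early ratios without removing them.

Surgical recovery is also on the wrong timescale. Endothelin-1 peptide turns over quickly, and the response to anaesthesia and a neck incision should mostly subside within days to a week. A sham operation leaves the brain's blood supply intact, whereas ligation reduces flow for weeks and provides a continuing stimulus.

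The flat time course deserves a little care, because staining intensity and scoring scales can saturate. That could conceal a peak, but it would not create the difference from shams. Staining everything together also removes the main source of run-to-run variation.

The student should read this as a real, sustained increase in microvascular endothelin-1 immunoreactivity after ligation, present by two weeks and persisting to six. The report should state that the earlier groups were compared with six-week shams, and should not equate doubled staining with exactly doubled peptide. Additional sham groups would refine the early effect sizes, but they aren't needed for this conclusion.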